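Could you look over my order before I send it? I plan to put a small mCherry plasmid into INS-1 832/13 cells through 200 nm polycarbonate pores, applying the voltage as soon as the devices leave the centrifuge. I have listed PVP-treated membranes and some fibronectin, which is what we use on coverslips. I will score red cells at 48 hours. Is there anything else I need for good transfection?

Keep the membranes, drop the fibronectin, and book time on an atomic layer deposition system. When INS-1 cells are pulsed within minutes of spinning, PVP-treated polycarbonate lets very little plasmid into them, and fibronectin does about as badly. Pressing the cells down in the centrifuge won't make up for that. A thin film of alumina raises delivery dramatically. Ask the operator to deposit about 12 nm at 90 °C directly on your PVP-treated stock, and build all your mCherry devices from those coated pieces.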